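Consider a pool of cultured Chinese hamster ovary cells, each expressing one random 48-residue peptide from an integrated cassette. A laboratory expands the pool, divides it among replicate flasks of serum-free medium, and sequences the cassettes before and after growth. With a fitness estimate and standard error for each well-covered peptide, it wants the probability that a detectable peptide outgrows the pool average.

Each observed sequence descends from a founding insert, and imperfect copying gives some founders many variants. These can pass coverage filters and enter every flask. Counting sequences therefore gives a founder with m variants m votes for one draw, distorting the probability and understating its uncertainty.

Independent founders differ almost everywhere, whereas relatives barely differ, so single-linkage clustering on mismatch counts, at a cutoff where membership plateaus, recovers the F original draws. Take each cluster's most precisely measured member. If k rise significantly, the estimate is k/F, with a binomial interval on F trials.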